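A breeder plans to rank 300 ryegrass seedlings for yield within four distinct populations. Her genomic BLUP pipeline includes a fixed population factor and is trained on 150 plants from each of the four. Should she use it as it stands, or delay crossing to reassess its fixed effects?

Group differences are being removed before prediction, which can waste information. When a population is missing from training, its ranking depends wholly on other populations, and fixed structure terms can then reduce accuracy unnoticed by random cross-validation, probably through lost contrasts or extrapolated slopes. Reports are mixed, so in that case one starts with only an intercept and checks alternatives by withholding whole populations.

That penalty, however, concerns an unrepresented target. Every seedling here has 150 members of its own population in training, and under those conditions models with and without the factor perform almost alike. She should run the existing pipeline, rank the seedlings within each population, and cross on schedule.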